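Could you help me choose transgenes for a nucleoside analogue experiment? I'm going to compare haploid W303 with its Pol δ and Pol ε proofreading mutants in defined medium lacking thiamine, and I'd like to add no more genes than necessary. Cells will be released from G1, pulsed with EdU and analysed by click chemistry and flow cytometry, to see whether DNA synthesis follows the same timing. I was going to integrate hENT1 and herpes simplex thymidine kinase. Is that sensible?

Yes, use that pair. There is a transporter to be saved when the aim is to make W303 sensitive to araA or araC on this medium, since human adenosine kinase and deoxycytidine kinase achieve that with native uptake. Your analogue is EdU, and hENT1 with thymidine kinase is the right design for labelling with it. The transporter brings it in, and the kinase begins its conversion into a DNA precursor.

Here is how I would proceed.

1. Integrate the two genes into the parent and verify the insertion. Use a MATa strain so that you can arrest it with alpha factor.
2. Derive both proofreading mutants from that integrant. They will then share the same cassette and copy number, which keeps labelling comparable.
3. Run a short pilot with a few EdU concentrations and your intended pulse length. Include cells given no EdU and cells lacking the cassette to define background. Choose the lowest concentration that clearly resolves replicating cells, because heavy labelling can disturb the cell cycle.
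4. Grow all three strains to early log phase in the same fully supplemented batch of your medium. Arrest them, check the arrest under the microscope, and wash out the pheromone.
5. At regular intervals after release, remove an aliquot, give it an EdU pulse of fixed length and fix it straight away.
6. Process the samples together with one click reaction mix. Treat with RNase, add a spectrally compatible DNA stain, and sonicate briefly to separate the cells.
7. Gate on single cells and record the EdU-positive fraction, EdU intensity and DNA content, keeping the instrument settings constant.
8. Repeat with independent cultures, and plot the labelled fraction against time to compare entry into and exit from S phase.

Go ahead with the hENT1 and thymidine kinase integration as you planned.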